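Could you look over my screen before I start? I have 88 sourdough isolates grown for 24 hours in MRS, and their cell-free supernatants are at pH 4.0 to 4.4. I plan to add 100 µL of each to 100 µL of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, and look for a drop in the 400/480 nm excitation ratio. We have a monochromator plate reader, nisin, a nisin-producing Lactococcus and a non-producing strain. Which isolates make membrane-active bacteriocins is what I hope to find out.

The most important change is to neutralize the supernatants. At that pH, with lactate around 100 mM, a sample can dim pHluorin2 and wipe out both excitation peaks even after 1:1 mixing with your buffer. You would still get a ratio, but a low one would not prove damage and a normal one would not prove intact cells. Acid and lactate together can also kill the sensor.

1. Titrate the supernatants to pH 6.2 with NaOH. Anywhere from 5.5 to 6.5 will do for this first pass.
2. Mix them 1:1 with sensor cells and incubate for 30 minutes. Include sterile MRS, 10 µg/mL nisin, and neutralized supernatants from both reference strains.
3. Read fluorescence, F, at 520 nm, exciting at 400, 440 and 480 nm.
4. For every well, including apparent negatives, calculate a = (F400 − 2×F440 + F480)/3200. A positive value indicates the trough that should separate the peaks.
5. If a is zero or negative, mark the well invalid, check its pH and retest. Scan dim or borderline wells in full against the controls. Cells permeabilized at pH 6.2 keep both peaks, so missing peaks are no evidence of a bacteriocin.
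6. For valid wells, take R = F400/F480 and percent intact = 100×(R − Rnisin)/(RMRS − Rnisin). Call 50% or less a hit.
7. Add an equal volume of rich broth and compare the four-hour rise in absorbance at 600 nm with untreated and antibiotic controls. This catches inhibitors that spare membranes.
8. Confirm hits with fresh supernatants set precisely to pH 6.2. Expect some to drop out, possibly because of leftover acidity.

Evidence for the loss of peaks is narrow and its mechanism is unsettled, so compare sensor spectra with your producer's supernatant before and after neutralization. A valid negative holds only for this sensor, dose and culture condition.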